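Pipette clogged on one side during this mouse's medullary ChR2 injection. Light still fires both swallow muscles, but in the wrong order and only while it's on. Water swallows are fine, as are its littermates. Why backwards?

It probably isn't a swallow. The clog likely left sparse, lopsided ChR2 expression. If your target is the postinspiratory complex (PiCo), that can fire both muscle groups uncoordinated, with laryngeal peaking before submental. The mechanism is uncertain, but light may be driving the muscles without fully engaging the pattern generator that orders them. A true swallow would finish by itself, as this mouse's water swallows do.

Stimulate each side separately with 5 to 10 ms pulses at increasing power. Short, fixed latencies support direct premotor or motor drive, and a weak clogged side supports underdosing. Then try 40 to 200 ms pulses just after inspiration: a swallow keeps its duration, while this response should simply lengthen. Histology with cell counts per side will distinguish low expression from a misplaced injection or fiber.

Score these events separately from both swallows and ordinary laryngeal activation. Next time, watch the meniscus on each side and swap the pipette if it stalls.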